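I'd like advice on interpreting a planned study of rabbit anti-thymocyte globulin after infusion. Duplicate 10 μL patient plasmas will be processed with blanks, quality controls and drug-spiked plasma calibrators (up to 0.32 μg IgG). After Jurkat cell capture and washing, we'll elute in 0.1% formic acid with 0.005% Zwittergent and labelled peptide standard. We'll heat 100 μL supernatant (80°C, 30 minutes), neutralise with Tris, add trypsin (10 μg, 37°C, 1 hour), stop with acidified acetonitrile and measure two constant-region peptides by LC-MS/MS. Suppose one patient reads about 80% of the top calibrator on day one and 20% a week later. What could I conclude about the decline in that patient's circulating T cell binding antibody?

The useful test is whether any step loses a different fraction of antibody from your two samples than from the calibrators. At capture, rabbit IgG that cannot bind Jurkat cells is deliberately left behind. Binding antibody could also be left behind if the cells saturated, compressing the day-one signal. However, 0.32 μg is only about 2 pmol of IgG, of which a minority binds, spread over many different antigens. Both readings also lie within a calibration range that went through the same capture, so moderate curvature is accounted for. Only a near plateau would undermine the comparison, and your calibrators would show it.

During elution, heating and neutralisation, some antibody may stay on the cells, stick to plastic or aggregate. The labelled peptide cannot correct for those protein losses, but the calibrators do. To exaggerate the decline, losses would have to affect the low patient sample much more than an equally low calibrator. Zwittergent and eluted cell proteins limit adsorption and give all tubes a similar background, so that is unlikely. Taking 100 μL of supernatant simply samples the same fraction each time.

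One hour of trypsin might leave some antibody undigested, particularly without reduction. But you have acid and heat denaturation, and at least a thirtyfold mass excess of enzyme over drug. The fraction converted should be similar at both concentrations, so even an incomplete yield cancels on calibration. Digestion would have to be about four times less efficient in the later sample to create your result, which is implausible. Agreement between the two peptides would add reassurance.

With acceptable blanks and quality controls, and taking those percentages as back-calculated concentrations, you can conclude that circulating T cell binding antibody, measured by Jurkat binding, fell by about 75%, or fourfold, over the week. That corresponds to an apparent half-life of roughly 3.5 days, although two points cannot establish exponential decay or separate elimination from binding to cells and distribution into tissues. Total rabbit IgG may well have fallen more slowly.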